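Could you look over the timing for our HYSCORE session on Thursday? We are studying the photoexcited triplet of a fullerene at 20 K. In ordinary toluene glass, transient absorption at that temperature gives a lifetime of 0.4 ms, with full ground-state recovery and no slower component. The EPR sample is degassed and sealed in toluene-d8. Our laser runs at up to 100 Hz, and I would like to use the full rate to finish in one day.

Your existing lifetime is a sound basis for planning, and it allows 100 Hz.

Moving to a deuterated glass matters when a triplet decays at only a few per second. The solvent's contribution, of order 1 s⁻¹, is then a substantial share of the total, and reducing it can noticeably lengthen the lifetime. Your triplet lives for 0.4 ms, which corresponds to 2,500 s⁻¹. Removing about 1 s⁻¹ would change that by less than a tenth of a percent. You need neither a correction factor nor a separate lifetime measurement on account of the solvent.

Set up in the usual way.

1. Confirm the recovery time. For a tolerated surviving fraction r, the repetition rate must satisfy f ≤ 1/[τ ln(1/r)]. With r = 0.01 and τ = 0.4 ms, the ceiling is about 540 Hz. At 100 Hz you wait 25 lifetimes, so carryover is negligible.

2. Freeze the sample quickly to form a good glass, let it settle at 20 K, and tune the resonator.

3. Place the microwave sequence shortly after the flash, while the spin polarization is strong. Record an echo-detected field sweep, choose your field positions, and optimize the pulses.

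4. Make the routine check of signal per shot at 100 Hz and 50 Hz, keeping the energy per flash constant. If they agree, stay at 100 Hz. If they differ, look first for laser heating, and reduce the pulse energy or the rate.

5. Acquire the HYSCORE data with your normal phase cycle and one flash per sequence. Check the echo amplitude occasionally for drift.

6. In the write-up, give the temperature, laser rate and solvent, noting that the lifetime was measured in ordinary toluene and the spectra in toluene-d8.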